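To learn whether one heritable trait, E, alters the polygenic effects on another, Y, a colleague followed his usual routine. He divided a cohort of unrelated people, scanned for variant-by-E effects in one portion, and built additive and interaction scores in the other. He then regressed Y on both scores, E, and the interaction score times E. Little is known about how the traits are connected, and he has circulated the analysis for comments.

Data with such an interaction signal can arise when E modifies Y's genetics, but also when Y modifies E's. In the latter case, each person's E is partly g×Y, where g is a genetic value. The interaction score comes to resemble g, so his product approximates g²×Y in part and has the outcome built into it. Fresh samples and robust errors cannot cure this.

The revision I request is to multiply by E's additive polygenic score, S_E, which omits that component. He should train it in the discovery portion, show that it predicts E in the target portion, and standardize traits and scores. Writing S_add and S_int for his existing scores, the model becomes:

Y ~ S_add + E + S_int + S_int×S_E + covariates

After testing the product, he should mirror the entire analysis, scans included, and correct for both directions. A result in one direction alone favors it, given reasonable power in the other, but falls short of causal proof. Because power drops and the supporting evidence is mainly simulated, I would also like null and one-way simulations on his genotypes.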